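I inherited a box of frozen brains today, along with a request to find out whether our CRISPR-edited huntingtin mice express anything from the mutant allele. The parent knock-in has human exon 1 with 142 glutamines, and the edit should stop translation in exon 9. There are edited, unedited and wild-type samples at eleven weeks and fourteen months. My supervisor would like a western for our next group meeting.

My instinct is 1C2, given all those glutamines. But the surviving product may be exon 1-sized despite the later stop, and 1C2 can miss that at knock-in levels. I need mEM48 to see soluble protein and aggregates. I'll confirm that its epitope beyond the prolines survives, then titrate from 1:50. I also need nitrocellulose, as PVDF could lose my band.

The young brains go first, since the old ones will have shifted toward aggregates. I'll sonicate in RIPA with protease inhibitors, run whole lysate on 4-12% Tris-glycine and leave the stack on for transfer.

I expect roughly 50 kDa, though our Tris-acetate gels could make that 100. I'll borrow exon 1 transgenic lysate with a similar repeat to mark the spot. Wild type must be blank there, or I may be seeing IgG. Only unedited knock-ins should show full-length mutant protein and its ladder. Sequencing will have to confirm the stop.

Other groups' experience is mixed, so I'll spend spare lanes checking 1C2 and PVDF myself.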